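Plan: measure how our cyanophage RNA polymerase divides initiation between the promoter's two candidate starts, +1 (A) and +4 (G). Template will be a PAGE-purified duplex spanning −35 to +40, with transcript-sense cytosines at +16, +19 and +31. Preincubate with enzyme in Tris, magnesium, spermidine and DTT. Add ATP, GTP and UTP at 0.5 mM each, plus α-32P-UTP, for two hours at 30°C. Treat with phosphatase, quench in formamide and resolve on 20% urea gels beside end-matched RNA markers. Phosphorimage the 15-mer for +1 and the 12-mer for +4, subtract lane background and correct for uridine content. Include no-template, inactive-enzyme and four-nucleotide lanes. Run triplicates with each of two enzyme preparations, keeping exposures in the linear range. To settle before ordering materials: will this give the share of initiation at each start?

Leaving out CTP should stop both transcripts after +15, giving the 15-mer and 12-mer you expect. A 20% gel will separate them easily, phosphatase removes differences in their 5′ phosphates while sparing the internal label, and uridine correction converts signal into relative molecule numbers. Equal ATP and GTP concentrations also give a defined condition for comparing the starts.

The difficulty is that omitting a nucleotide creates a leaky stop. Over two hours with the other nucleotides at 0.5 mM, misincorporation or trace CTP could carry a meaningful fraction of polymerases past +16. They would next stall before +19, yielding an 18-mer from +1 and a 15-mer from +4. That second product has the same length as the band you assign to +1. Composition might shift its mobility slightly, but you cannot rely on that. Readthrough would thus remove signal from the +4 band and credit it to +1. An 18-mer would be a warning, but neither the markers nor your control lanes would reliably measure the overlap.

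The long incubation creates another problem. Stalled complexes can release their RNA and start again, and a complex holding twelve nucleotides may differ in stability from one holding fifteen. Recycling alone need not distort the ratio, because each new round chooses its start afresh. However, unequal time spent stalled can produce unequal readthrough, so you cannot assume that losses from the two bands cancel.

As written, the assay risks overstating initiation at +1. I am sure of the length coincidence, though less sure how much readthrough your enzyme will produce. I would make two changes before ordering. First, replace the cytosine at +19 with another base, so that readthrough gives distinguishable 30-mer and 27-mer products that you can assign to their starts. Second, shorten the reaction to a few minutes, choosing an interval in which longer products are negligible and the ratio is stable.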